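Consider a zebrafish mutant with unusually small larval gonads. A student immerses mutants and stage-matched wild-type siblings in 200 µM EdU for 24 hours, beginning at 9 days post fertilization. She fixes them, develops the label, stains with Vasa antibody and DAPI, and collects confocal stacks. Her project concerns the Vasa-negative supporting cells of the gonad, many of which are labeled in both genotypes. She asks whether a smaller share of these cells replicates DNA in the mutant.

She should calculate the ordinary EdU labeling index. You may recall that germ cells at this age can remain unlabeled after immersion even while multiplying. Labs have had mixed outcomes there, and anyone studying those cells should check labeling against wild-type germ cell counts over time. But her cells are somatic, and the very population she is measuring incorporates the label. EdU suits her question.

So let us do the analysis. First, she confirms that both genotypes received the same bath, detection reaction and microscope settings. She uses larvae processed without EdU to establish background, chooses one threshold for a positive nucleus, and codes the files so that she scores without knowing the genotype.

Second, she outlines each gonad by the same anatomical rules. This deserves the most care, because the nearby intestine labels heavily, and including a sliver of it would inflate the result. Her stacks should cover the whole organ, with sections close enough that no nucleus is skipped.

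Third, she counts the DAPI-stained nuclei of Vasa-negative cells inside that outline, following each through adjacent sections so that it is counted only once. She then records which of them exceed the EdU threshold.

Fourth, she calculates 100 × EdU-positive somatic cells / all somatic cells. If she scores both gonads in a fish, she combines them into one value, because cells from the same animal are not independent replicates.

Fifth, she plots the values for individual larvae and estimates the difference between genotypes with a confidence interval, accounting for clutch if she used several.

What can she conclude? A lower mutant index means that a smaller share of its supporting cells made DNA during that day or descended from cells that did. If she also wants to explain the small organ, total cell counts and a cell death stain will help. For the question she asked, her existing stacks provide the measurement.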